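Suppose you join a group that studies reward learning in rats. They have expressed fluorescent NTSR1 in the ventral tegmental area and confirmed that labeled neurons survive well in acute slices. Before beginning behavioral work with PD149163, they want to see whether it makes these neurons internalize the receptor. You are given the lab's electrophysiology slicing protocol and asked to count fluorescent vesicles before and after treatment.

A protocol that keeps neurons alive does not necessarily keep their receptors on the surface. Rat midbrain contains neurotensin, and cutting probably sets some free. Your "before" picture may then show a cell that has already responded, making the drug look weak.

So shield the receptors while the tissue recovers. Put 1 μM SR48692, a reversible antagonist, in the bath for the half hour at 33 °C and the whole wait at room temperature. Move each slice to warm, drug-free ACSF only when you are ready to image. Take the baseline, give 10 μM PD149163, and count vesicles every 15 minutes for an hour.

You may object that some blocker comes along. It may, but a high agonist concentration can still drive internalization. If well-labeled membranes respond sluggishly, extend the wash.

These values rest on modest evidence from mice, so check them in rats against slices recovered without blocker, and include untreated and continuously blocked controls. Check again for any new receptor, too. Delta opioid receptors, for instance, need electrical activity suppressed instead.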